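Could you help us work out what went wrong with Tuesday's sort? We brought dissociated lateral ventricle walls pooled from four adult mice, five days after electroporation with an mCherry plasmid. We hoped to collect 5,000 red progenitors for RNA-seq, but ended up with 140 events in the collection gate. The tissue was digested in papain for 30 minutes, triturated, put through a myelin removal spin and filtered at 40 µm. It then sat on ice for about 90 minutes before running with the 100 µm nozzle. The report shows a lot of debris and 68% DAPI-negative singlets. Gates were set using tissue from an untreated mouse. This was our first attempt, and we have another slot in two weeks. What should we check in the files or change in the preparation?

I suspect too few labelled cells went in. Adult electroporation may label only around a thousand per mouse, and dissociation loses most. It also mainly hits the ependymal layer, so your red cells probably include few progenitors.

In the files, check total live singlets and whether the tube was finished. Plenty of cells but few red ones suggests poor labelling, while few overall suggests preparation losses. DAPI-negative events can be debris, so add DRAQ5 next time. Look for dim cells below the gate and confirm 561 nm excitation.

Before the next slot, count red cells in sections from one electroporated mouse, staining for FoxJ1 (ependyma) and Ascl1 (progenitors). For the sort, dissect only the targeted wall, triturate gently with DNase, skip the myelin spin, minimise waiting and bring mCherry-positive control cells.

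For progenitors, sort EGFR-positive cells instead, from untreated or tamoxifen-induced GFAP-CreERT2 reporter mice. If you need the electroporated cells themselves, drop the 5,000 target and sort 100 to 300 cells per replicate directly into lysis buffer for Smart-seq.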